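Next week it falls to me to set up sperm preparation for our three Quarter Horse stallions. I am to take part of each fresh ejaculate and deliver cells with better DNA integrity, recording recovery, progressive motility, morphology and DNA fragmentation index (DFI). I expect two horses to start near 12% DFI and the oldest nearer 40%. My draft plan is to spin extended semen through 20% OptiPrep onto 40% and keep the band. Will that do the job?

It won't, although the recovery would look excellent. Only about one sperm in twenty-five gets through 40% iodixanol. The dead and fragmented ones would sit in my band with everything else, and DFI would hardly move.

What matters most is putting a boundary between the two populations. That boundary is 30%, about 1.16 g/ml. Good sperm mostly rise out of it, and damaged sperm mostly sink until they reach the 40%. So I am rewriting the bench steps.

1. I will remove the gel and save some of each sample for the starting measurements.
2. I will make 40% from two volumes of 60% stock and one of isotonic buffer, and 20% from one volume of stock and two of buffer.
3. I will combine 1 ml of semen with 1 ml of warm extender and add 2 ml of stock. That gives enough 30% mixture for two tubes.
4. In each 15 ml tube, I will put 2 ml of 40% at the bottom, 2 ml of the mixture next, and 2 ml of 20% on top.
5. I will centrifuge at room temperature for 20 minutes at 1,000 × g.
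6. I will take off the surface band and draw up the middle one, at the 20%/30% interface, keeping my tip clear of the band on the cushion.
7. I will repeat the measurements on the collected cells.

The two ordinary samples should return a little over half their sperm, with about two-thirds less fragmentation and gains of 10–15 points in progressive motility and normal morphology. The oldest horse should also come down to around 5% DFI, but I'll get only about a fifth of his sperm.

For the ordinary samples, a 25% top layer would buy roughly ten more motility points while cutting recovery to just over a third. My brief is DNA integrity, so I'll keep 20% on top and set up three times as many tubes for the oldest horse.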